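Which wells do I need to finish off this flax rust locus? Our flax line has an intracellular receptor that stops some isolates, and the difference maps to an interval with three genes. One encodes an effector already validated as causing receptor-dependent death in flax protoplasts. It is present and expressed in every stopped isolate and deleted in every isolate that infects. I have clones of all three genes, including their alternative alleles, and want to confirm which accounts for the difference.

Most people would first pair each candidate with the receptor and look for death, and for your locus that is the right experiment.

That screen fails when infecting isolates keep an intact, expressed effector and escape by suppressing the response. Mapping then finds the variable suppressor and overlooks the conserved effector. In that case you need receptor plus effector plus each candidate allele, looking for rescue by the infecting isolate's version.

Your validated effector, however, sits inside the interval, and its deletion accounts for every infecting isolate. Nothing is left for a suppressor to explain.

Go ahead and express each allele, without its signal peptide, with the receptor and a viability reporter. Include receptor alone as the baseline, and each candidate without receptor to catch toxicity. Equalise DNA with a neutral construct, and lower the receptor dose if it kills by itself. Compare wells within each protoplast preparation. Receptor-dependent death with the known effector, and none with its neighbours, would support the straightforward reading that these isolates escape because they have lost the recognised gene.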